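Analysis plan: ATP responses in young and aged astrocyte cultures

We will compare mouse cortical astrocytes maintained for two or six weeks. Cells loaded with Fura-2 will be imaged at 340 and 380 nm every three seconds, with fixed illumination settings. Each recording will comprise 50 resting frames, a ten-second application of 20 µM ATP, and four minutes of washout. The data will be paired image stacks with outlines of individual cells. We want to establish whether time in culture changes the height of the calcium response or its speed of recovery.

Before measuring any response, we will fit an exponential to the pre-ATP ratio alone and extrapolate it to remove drift. The two Fura-2 signals can fade unequally, so taking their ratio and subtracting a constant may leave a trend. A falling trend reduces peaks and shortens apparent recovery, and a rising one does the reverse. Either could distort the comparison between ages.

Drift estimation. Ratios will come from aligned, background-subtracted images. For each recording, we will average over the cell-covered field to reduce noise and fit D(t) = a·exp(−bt) to the 50 resting frames, with the sign of b unrestricted. Washout frames will never enter this fit. Calcium often remains elevated after stimulation, and treating the ending as baseline would erase part of the response.

Correction. Each cell's ratio will become Rc(t) = R(t)·D(0)/D(t). Only afterward will we calculate its baseline, as the mean of its corrected resting values after rejecting those beyond two standard deviations, and subtract it.

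Outcomes. We will record the peak A at time tp and fit the decline with A·exp[−(t − tp)/τ]. We will report A, τ, the rate constant 1/τ, and the initial recovery rate A/τ in ratio units per second. If residuals indicate a plateau, we will add a constant, still using corrected data. Ages will be compared with independent cultures as replicates.

Validation. Corrected baselines must be flat, and unresponsive cells must stay flat through washout. We will recalculate A and τ at both confidence limits of b. Long decay times in dim or weakly responding cells will be flagged as possibly dominated by noise.

Exceptions. Recordings with spontaneous calcium waves before ATP, or a severely shortened baseline, will be excluded because they cannot support extrapolation. Correction may be omitted where drift projected over the full recording is negligible relative to the smallest response.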